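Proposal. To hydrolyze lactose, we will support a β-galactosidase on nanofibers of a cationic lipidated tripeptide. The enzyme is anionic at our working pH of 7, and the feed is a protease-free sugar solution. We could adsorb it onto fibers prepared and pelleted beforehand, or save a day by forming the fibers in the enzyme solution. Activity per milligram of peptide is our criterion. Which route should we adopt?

Review. The usual objection to surface loading is that it leaves the enzyme open to proteolysis, but your feed has no proteases. A more consequential difference is that only the quicker route steeps the enzyme in the support's raw ingredient. Amphiphiles that have yet to pack against one another are free to associate with proteins, so a benign material can have a harmful precursor.

RubisCO shows this behavior: it is inhibited by unassembled cationic peptide conjugates, yet works on their finished structures. Whether your tripeptide treats β-galactosidase likewise is unknown. If so, the saved day would cost activity, and results could shift with storage, since partly assembled old powder can inhibit less than new.

I recommend the first route. Specify assembly at 2.5–5 mM for three days at room temperature after brief sonication, then an hour at about 400,000 g and 4 °C. State that the supernatant is discarded to remove monomer, and that enzyme is added to the resuspended fibers for 16–20 hours at 4 °C. Consider the shortcut only if enzyme given freshly dissolved peptide proves as active as enzyme alone and enzyme given an equal amount of isolated fibers.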